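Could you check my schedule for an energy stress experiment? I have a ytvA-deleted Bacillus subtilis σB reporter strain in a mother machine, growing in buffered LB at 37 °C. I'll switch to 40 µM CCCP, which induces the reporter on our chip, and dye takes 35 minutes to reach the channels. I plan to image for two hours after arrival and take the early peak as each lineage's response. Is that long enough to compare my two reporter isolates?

Keep your two-hour recording and score the early peak as planned. Long waits are needed when the stressor is mycophenolic acid, which at 60 µg/ml takes about 190 minutes to produce half-maximal fluorescence and only later reaches a sustained plateau. You are using CCCP, which blocks ATP production directly. At your dose, expect half-maximal signal in about 20 minutes and a transient response. Waiting several hours would lose the feature that you want to measure.

1. Allow 10–12 hours after loading stationary-phase cells, until growth is uniformly exponential. Put the two isolates in parallel lanes so that they experience the same conditions.
2. Record about an hour of untreated growth, and average those frames to obtain a baseline for each lineage.
3. Switch the pump 35 minutes before the intended arrival time. With arrival defined as zero, you switch at −35 and finish imaging at +120 minutes.
4. Take images every 5 minutes if your illumination permits. A short peak is easily underestimated when frames are far apart.
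5. Plot the mean trace for each isolate and locate its maximum. Check that the signal turns over within the recording, which confirms that you have captured the peak.
6. Average each lineage over the two or three frames around its isolate's peak, and subtract its baseline. Compare these values across independent runs, and report the peak times too.
7. Run a solvent lane and a ΔrsbP lane to confirm that the signal comes through the energy stress pathway.
8. Record elongation, and calculate the averages with and without dying cells or crowded channels, since either can produce a spurious peak.

Your strain lacks YtvA, so activation through that blue-light sensor needs no separate control. If you later change the dose or the device, check the peak time again before reusing this schedule.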